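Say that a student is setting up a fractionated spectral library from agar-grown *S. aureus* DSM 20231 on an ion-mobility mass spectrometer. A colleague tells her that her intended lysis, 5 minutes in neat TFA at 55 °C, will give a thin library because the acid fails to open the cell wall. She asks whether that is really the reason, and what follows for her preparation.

That explanation is only a possibility. Library entries require protein release, then digestion, then measurement, and a loss at any stage lowers the final count. TFA does give this strain roughly threefold fewer peptide identifications than bead-beating, but that ratio cannot locate the loss. Nor can colony-free plates or normal-looking protein readings.

It follows that adding beads to the acid might not help. She should replace the whole workflow: beat washed cells in unheated, buffered 8 M urea with 0.1 mm silica (3 × 45 seconds, 6.5 m/s), clarify, and digest on SP3 beads before fractionating.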